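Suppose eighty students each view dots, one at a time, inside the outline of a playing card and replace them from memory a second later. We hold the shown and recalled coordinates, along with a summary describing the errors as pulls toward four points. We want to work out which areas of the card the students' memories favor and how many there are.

Position x leaves a noisy trace m. Assume everyone shares a prior p and samples response y from the posterior p(y|m). If x follows p, responses follow ∫p(y|m)p(m)dm = p(y). The prior is therefore stationary, and relaying responses between people approaches it.

So relay about 500 random dots through roughly 20 people each, until the distribution stabilizes, and smooth the endpoints. Nothing here specifies four peaks. Four fitted points, even at the corners, may undercount. Expect graded density toward edges and vertices, with a count that depends on exposure and smoothing.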